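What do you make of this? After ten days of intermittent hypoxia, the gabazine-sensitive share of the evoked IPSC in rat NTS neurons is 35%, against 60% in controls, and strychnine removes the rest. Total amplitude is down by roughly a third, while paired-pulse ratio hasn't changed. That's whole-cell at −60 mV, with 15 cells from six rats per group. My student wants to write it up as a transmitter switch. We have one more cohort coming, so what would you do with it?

It looks like a selective loss of GABAergic transmission. If the control IPSC is 100 units, 60 are GABA and 40 glycine. After hypoxia the total is about 67, giving 23 GABA and 43 glycine. GABA current has therefore fallen about 60% while glycine has barely moved, whereas a switch predicts a glycine gain. Have your student plot absolute amplitudes by rat, bearing in mind that evoked size depends on electrode placement.

My first guess is fewer postsynaptic GABA-A receptors, followed by fewer GABAergic synapses, then less GABA per vesicle. The unchanged paired-pulse ratio argues modestly against altered release probability, but fits all three. A smaller GABA driving force is also possible, especially if −60 mV is near reversal, because GABA and glycine currents can reverse 10–15 mV apart even in a dialysed cell. That isn't seen everywhere, so check it in both groups.

I'd use the cohort this way, blinded and in the same NTS subregion:

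1. Make miniature IPSCs the priority. Record far from reversal in TTX and glutamate blockers, then add 10 µM gabazine or 0.5 µM strychnine in alternate cells. Smaller GABA events at the same driving force suggest receptors or vesicle filling, while fewer events of normal size suggest fewer release sites. Shrinking events can drop below detection and mimic a frequency change.

2. Puff muscimol, around 10–30 µM, at a fixed distance and pressure. A smaller response supports receptor loss, while a preserved one favours a presynaptic change, although puffs also reach extrasynaptic receptors.

3. Repeat the evoked measurement with input-output curves and alternating antagonist order. This tests whether glycine really is unchanged and controls for rundown. Using a caesium internal with QX-314, step from about −105 to +15 mV before and after the first antagonist to get each component's reversal and slope conductance in each cell. True GABA loss lowers the slope, whereas a driving force change moves the zero crossing.

4. Fix spare slices for GAD65/67, GlyT2, VGAT and GABA-A γ2 staining. A switch predicts more GlyT2-positive terminals within a stable inhibitory population, and the tissue can wait until recording ends.

If cells are scarce, do the first two, check reversals in a few cells per group and bank the tissue. Before the rats arrive, check your existing recordings for spontaneous IPSCs and the paired-pulse ratio of the subtracted GABA component, since the combined ratio could hide a change.

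For now, I'd write that intermittent hypoxia reduces the GABAergic current at −60 mV, leaving the IPSC predominantly glycinergic.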